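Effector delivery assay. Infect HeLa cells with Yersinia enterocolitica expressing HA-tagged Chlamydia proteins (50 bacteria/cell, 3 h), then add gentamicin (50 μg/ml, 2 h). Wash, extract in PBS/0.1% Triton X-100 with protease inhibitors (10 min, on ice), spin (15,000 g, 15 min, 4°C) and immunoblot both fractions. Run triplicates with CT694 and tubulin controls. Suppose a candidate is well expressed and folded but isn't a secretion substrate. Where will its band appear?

The band will appear in the Triton-insoluble pellet, with little or none in the soluble fraction.

A protein that the type III system does not recognise stays inside the bacteria, however well it is expressed and folded. Triton dissolves the HeLa plasma membrane and releases the cytosol, including soluble injected proteins. The spin then brings down the cell-associated bacteria along with nuclei and other insoluble material.

Could the detergent also open the bacteria and make the candidate look delivered? It would have to breach the Gram-negative envelope, but the outer membrane resists mild non-ionic detergents, and Triton does not digest peptidoglycan. Efficient lysis generally needs something more, such as EDTA with lysozyme, sonication or hot SDS. Ten minutes in 0.1% Triton in PBS on ice falls well short of that. Gentamicin kills the extracellular bacteria by acting on their ribosomes and leaves them largely intact, and anything leaked into the medium is washed away before extraction. Bacterial lysis should therefore contribute a trace at most.

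Across the triplicates, expect tubulin mainly in the soluble fraction, confirming that the HeLa cells were extracted. CT694 should appear in the soluble fraction, showing that delivery worked, and also in the pellet, since some remains inside the bacteria. Beside these controls, a strong candidate band confined to the pellet is scored as expressed but not delivered.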